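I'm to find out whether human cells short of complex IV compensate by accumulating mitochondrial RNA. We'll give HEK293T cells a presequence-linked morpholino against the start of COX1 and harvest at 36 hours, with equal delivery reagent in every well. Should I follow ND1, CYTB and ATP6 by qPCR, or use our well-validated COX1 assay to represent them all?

Delivery stress is the obvious worry, but the controls share it. What bothers me is letting the message we obstruct speak for the rest. An RNA's abundance may depend on its being translated, so it can change without the blocker cutting anything. Here a selective fall in COX1 would look like general depletion and could hide real compensation.

Blocking COX1's 5′ end can indeed lower its mRNA quickly and strongly in human cells, while other mitochondrial transcripts hold for about 48 hours. Impaired translation is only the proposed cause, and labs get mixed results with ribosome inhibitors, so I need to check our cells.

I'll use the three untargeted transcripts, against a nuclear reference, and report COX1 separately. I'll check mitochondrial DNA copy number and add a morpholino binding about 200 nucleotides in, which should spare both translation and transcript. Whatever the RNA does, I'll confirm silencing by labeling new mitochondrial proteins under emetine.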